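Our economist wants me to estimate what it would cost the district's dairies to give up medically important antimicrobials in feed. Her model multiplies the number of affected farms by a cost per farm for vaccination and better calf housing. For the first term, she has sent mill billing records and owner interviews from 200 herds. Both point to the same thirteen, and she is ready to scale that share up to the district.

The standard move is to count from mill bills and confirm by interview, yet both can overlook premix sold over the veterinary counter. Mills never see it, and owners may forget a brief course. Our cost could come out near half its proper size. That ratio is too uncertain to correct by, so I will get every herd's veterinary prescriptions and sales, establish which prescriptions were filled and where, and add the clinic-only buyers before scaling up. If I cannot get access, I will tell her that thirteen is a floor and the cost may be understated.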